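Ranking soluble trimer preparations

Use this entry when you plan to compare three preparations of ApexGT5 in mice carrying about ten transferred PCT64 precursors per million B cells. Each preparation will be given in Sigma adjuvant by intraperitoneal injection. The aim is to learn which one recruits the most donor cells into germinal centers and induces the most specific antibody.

1. Keep the shared route. This trimer can seem inactive when injected into muscle in such mice, but every group here receives it intraperitoneally, where it primes.
2. Mix 10 μg of each preparation in 100 μL of PBS with equal adjuvant for at least 25 minutes, then inject 200 μL. Identical delivery keeps differences attributable to the preparation.
3. Include adjuvant-only mice to establish background.
4. Around day 13, measure splenic donor germinal center cells and epitope-specific serum IgG. Because route and tissue match, rank the preparations directly.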